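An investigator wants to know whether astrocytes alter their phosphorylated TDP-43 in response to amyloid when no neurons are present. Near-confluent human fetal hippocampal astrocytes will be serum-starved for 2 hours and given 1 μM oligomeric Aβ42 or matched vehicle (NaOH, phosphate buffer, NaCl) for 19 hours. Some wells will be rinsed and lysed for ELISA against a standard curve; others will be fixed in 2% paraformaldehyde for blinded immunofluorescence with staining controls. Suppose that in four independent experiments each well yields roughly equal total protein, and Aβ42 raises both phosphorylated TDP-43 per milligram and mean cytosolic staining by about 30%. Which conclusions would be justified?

Let's start with what could raise these readings without a real astrocyte response. Aβ42 might kill cells or damage their membranes, and dying cells can redistribute TDP-43. Could we be measuring that? To raise phosphorylated TDP-43 per milligram by 30% through loss of other protein alone, we would need to lose nearly a quarter of that protein, yet the rinsed wells give roughly equal totals. A small dying population could still contribute, but if it made up 5% of cells, each would need about seven times the normal signal, which should be conspicuous in the images. Astrocytes also generally tolerate 1 μM Aβ42 for this long, so death is an unlikely explanation.

Next, could starvation or the peptide's solvent be responsible? Both groups receive them, so neither explains the difference, although our result applies to cells handled this way. We also have agreement between an extraction assay and staining in place, which argues against a mere change in extractability.

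So we can conclude that, under these conditions, oligomeric Aβ42 raises phosphorylated TDP-43 in human fetal hippocampal astrocytes by about 30%, including in the cytosol, and that this response does not require neurons. We cannot yet say whether a greater fraction of TDP-43 is phosphorylated, since that needs total TDP-43, or whether it has left the nucleus, since that needs nuclear measurements. Aggregation, the mechanism and the behaviour of adult astrocytes in the brain remain separate questions.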